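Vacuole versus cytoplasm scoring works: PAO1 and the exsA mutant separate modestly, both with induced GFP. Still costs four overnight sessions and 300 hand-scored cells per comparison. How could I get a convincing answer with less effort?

Check the label first. If you induce with arabinose, it can reduce type III secretion and cytoplasmic spread in PAO1 carrying the GFP plasmid. The exsA mutant stays vacuolar regardless, so the gap narrows. The size of this effect in your construct is uncertain, so spend one session comparing spread in induced PAO1 and PAO1 carrying a type III promoter GFP reporter, without arabinose. Also compare EGTA-triggered secretion from your current strain on a gel, with and without arabinose. If induction reduces either, use the reporter for PAO1 and keep induction for exsA, which can't activate it. The reporter misses bacteria with secretion switched off, undercounting vacuolar PAO1, so add inside/outside antibody staining if you need the whole population.

Then I'd replace the overnight movies with one fixed endpoint in a glass-bottom 96-well plate and score it automatically. Use your movies to choose the time when the strains separate best, before PAO1-infected cells start detaching. Fix in 4% paraformaldehyde for 15 minutes, add nuclear and whole-cell stains, and image three wells per strain.

Segment with Cellpose or CellProfiler, then measure bacterial area, spread and compactness per cell, without comparing brightness between promoters. Continuous measurements retain information that a binary call discards, and your hand-scored cells are a ready-made validation set. Check about 50 fixed cells blind, since fixation can change their appearance.

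If the separation stays modest, a sharper readout will help more than extra cells:

- Selective permeabilization is my choice for direct evidence of location. Try digitonin at 25 to 50 µg/mL for one minute before adding anti-Pseudomonas antibody, which then reaches cytoplasmic bacteria but not those in intact vacuoles. Prelabel extracellular bacteria in another color, and include no-detergent and Triton controls.
- LAMP1 staining is easier and gives positive evidence for vacuoles, although a negative bacterium isn't necessarily cytoplasmic.
- Chloroquine resistance plating suits many conditions because the drug concentrates in acidic vacuoles. It is best established in Salmonella, so you'd need to validate it against your imaging.

Before running anything, subsample your existing data to 25, 50 and 75 cells per strain per session. If the estimate barely changes, you can cut scoring immediately. Keep three or four independent infections and compare strains paired by day, since those are your real replicates. Fixed plates can wait in PBS at 4°C, protected from light, for a single imaging session.

For the figure, show the paired results, one independent localization stain and a representative movie. Report cells remaining per field too, because losing PAO1-infected cells could be shrinking your difference.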